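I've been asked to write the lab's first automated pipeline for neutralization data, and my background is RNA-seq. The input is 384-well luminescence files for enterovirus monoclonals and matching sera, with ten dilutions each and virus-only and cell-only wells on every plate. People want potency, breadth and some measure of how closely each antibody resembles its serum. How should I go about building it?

I'd use R with drc, joining raw files to plate maps. Scale each plate between its cell-only and virus-only medians, checking whether luminescence reports infection or survival. Flag edge effects and Z′ below about 0.5.

Fit four-parameter logistic curves with maximum inhibition free, because antibodies can plateau below 50%. Report midpoint, maximum inhibition, area under the curve and absolute IC50 (ID50 for sera), keeping out-of-range values censored.

Calculate breadth both as the fraction of viruses reaching 50% and as the fraction showing dose-dependent inhibition above negative controls. For resemblance, compare which viruses each neutralizes and use Spearman correlation between IC50 and ID50, tying resistant viruses as least potent. A match gives a strong negative value, which will be shaky with fewer than about ten viruses.

If several of an antibody's curves plateau near or below 50%, IC50 can hide a match, so use absolute IC20 across its panel. That cutoff is provisional: check that irrelevant antibodies never reach it and weak, narrow ones don't become broad.

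Validate against a few hand-analyzed plates, and print every curve with its raw points beside the summary.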